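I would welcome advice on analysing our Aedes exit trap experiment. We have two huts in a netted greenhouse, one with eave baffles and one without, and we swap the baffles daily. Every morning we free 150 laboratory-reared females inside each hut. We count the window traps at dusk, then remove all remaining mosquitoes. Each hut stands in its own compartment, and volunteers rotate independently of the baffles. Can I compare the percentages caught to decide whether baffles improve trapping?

The standard approach is to compare percentages trapped, and its weakness appears when wild mosquitoes have to enter through the eaves. Baffles may let fewer in, leaving a smaller room count and a larger trap share with no extra captures. You free 150 inside each hut, however, so entry plays no part and the standard comparison suits your experiment.

For each hut-day, divide the trap count by 150, keeping escaped and unrecovered females in the denominator. Fit a logistic model to the numbers caught and not caught, with baffles as the treatment and allowing for hut, volunteer and day. Allow for overdispersion if releases vary more than the model expects. Then present both percentages and their difference with a confidence interval.

If the baffled percentage is clearly higher, you can say that baffles increased capture of mosquitoes already indoors. Other teams have not all seen the same response to baffles, so check that yours appears in both huts and across rearing batches.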